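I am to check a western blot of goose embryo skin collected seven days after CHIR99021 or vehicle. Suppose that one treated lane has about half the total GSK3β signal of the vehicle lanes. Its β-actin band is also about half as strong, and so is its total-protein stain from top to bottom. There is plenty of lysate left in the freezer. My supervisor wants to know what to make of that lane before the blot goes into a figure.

I know that this drug lowers the total GSK3β signal in embryonic goose skin from four to twelve days after a dose, so a weak band on day seven deserves a moment's thought. That kind of fall shows up relative to the other protein in the lane, and it is still there after normalization.

Is that what I would have here? Half the GSK3β divided by half the β-actin gives the same value as vehicle. I might wonder whether actin itself had shifted, but the stain is down by the same proportion along the whole lane. There is simply less protein on that strip of membrane. The ordinary technical reading is right: the lane was underloaded or transferred poorly, and its faintness tells me nothing about the drug.

I will measure the lysate's protein concentration again, load equal amounts and make sure no bubbles are trapped in the transfer stack. The sample stays in the experiment, and I will rerun it beside the vehicle samples before making the figure.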